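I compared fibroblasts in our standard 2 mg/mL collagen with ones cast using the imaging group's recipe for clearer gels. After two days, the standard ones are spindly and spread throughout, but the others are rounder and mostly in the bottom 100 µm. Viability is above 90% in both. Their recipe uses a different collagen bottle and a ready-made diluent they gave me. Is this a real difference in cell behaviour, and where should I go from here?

My best bet is that the new gel set slowly or only partly, letting the cells sink, and formed a weaker network that they struggle to pull against. The rounding may be a real response, but to a different material, so I wouldn't interpret it yet.

The first suspect is the diluent. Ask what is in it and whether it was designed for live cells. Recipes for clearer gels may use iodixanol (OptiPrep) for index matching, which spares cells but inhibits collagen fibril assembly, so even a few percent can prevent setting. Sugars or glycerol can also alter assembly or round cells osmotically. Next is the collagen. Pepsin-extracted collagen sets more slowly and is softer than acid-extracted rat tail at the same concentration, so check the type and stock concentration. Finally, your usual neutralization may not suit these reagents, so check for pH 7.2 to 7.4 and roughly 300 mOsm/kg.

To separate these, cast both collagens with both diluents at 2 mg/mL. Tilt a spare tube of each every five minutes at 37°C, since cloudiness is a poor guide with clear gels, and take z-stacks at one hour. Cells already at the bottom have settled, and you will see which ingredient is responsible. If they start evenly distributed, measure gel height over two days, because a collapsing gel could also bring them down.

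If the diluent is responsible, cast in your usual buffer, soak in any optical additive after gelation and keep it in the imaging medium. Soaking may affect a set gel too, so check on a spare that it stays firm and the cells still spread. If it is the collagen, use your own, or prewarm the plate and let the mix begin to thicken before adding cells. A thin acellular base layer keeps them off the glass.

Failing that, keep your standard recipe and cast thinner gels, around 200 to 300 µm, for imaging.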